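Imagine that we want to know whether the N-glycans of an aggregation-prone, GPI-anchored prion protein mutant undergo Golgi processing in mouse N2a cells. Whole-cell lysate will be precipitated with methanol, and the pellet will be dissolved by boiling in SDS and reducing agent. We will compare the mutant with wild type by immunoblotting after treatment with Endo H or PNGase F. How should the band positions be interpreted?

Band shifts arise because removing glycans makes a protein run faster. Endo H removes high-mannose and hybrid N-glycans but spares complex ones made in the Golgi. PNGase F removes all three classes and supplies the deglycosylated reference.

Such mutants do need extra care when anchorage is judged by Triton X-114 partitioning, since some remain partly aqueous in N2a lysates despite being anchored. That test calls for guanidine denaturation, removal of the guanidine by phase separation, and phospholipase digestion. Here, whole lysate is precipitated and dissolved in SDS. No phase is selected and no anchor is being cleaved, so those steps have no role.

Divide the denatured material into untreated, Endo H and PNGase F portions. Use the supplier's buffers, including nonionic detergent to protect PNGase F from SDS, digest at 37°C, and run the samples side by side.

Proceed with the standard reading. Score Endo H-sensitive bands as lacking complex glycans, and bands that resist Endo H but shift with PNGase F as Golgi-processed.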